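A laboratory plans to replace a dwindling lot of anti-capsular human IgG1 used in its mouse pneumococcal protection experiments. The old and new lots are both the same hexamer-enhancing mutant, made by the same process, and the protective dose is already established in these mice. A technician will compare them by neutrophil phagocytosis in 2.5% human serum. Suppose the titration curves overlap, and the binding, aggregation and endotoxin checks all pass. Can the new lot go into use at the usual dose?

**When does a human-serum assay give a misleading picture of protection in mice?**

It can do so when a wild-type antibody is compared with a complement-enhancing Fc mutant. As is known for a pneumococcal antibody, the parent can appear nearly inactive in dilute human serum yet protect mice, so the plate overstates the mutant's advantage. That comparison calls for a check in recipient-mouse serum and for parent groups at the mutant's dose and three times that dose.

**Does that concern apply to these two lots?**

It does not, because both contain the same mutant. There is no difference in Fc design whose benefit could be exaggerated, and nobody is declaring a weak antibody inactive. The plate asks only whether the new preparation behaves like the old one, and the dose comes from the mice themselves.

**What should the technician conclude?**

Overlapping curves, together with the other quality checks, support treating the lots as comparable. A triple-dose group would add nothing to that question. Release the new lot at the established dose.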